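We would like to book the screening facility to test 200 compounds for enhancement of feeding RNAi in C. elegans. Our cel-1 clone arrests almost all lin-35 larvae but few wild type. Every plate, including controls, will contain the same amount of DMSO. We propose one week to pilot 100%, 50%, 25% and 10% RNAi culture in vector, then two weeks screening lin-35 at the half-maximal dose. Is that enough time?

Solvent effects are the usual concern, but equal DMSO throughout keeps your comparison fair.

Your timetable does depend on widely spaced doses catching the middle of an all-or-none response. Where a treatment is only marginally sufficient, the fall from nearly everyone responding to nearly nobody can fit inside the first step.

Since your clone needs a sensitized strain, its knockdown probably only just exceeds what arrest requires. You could finish the first week without a usable dose, or screen on food so weak that real enhancers register as inactive.

Arrest in lin-35 can drop to around 5% with merely one part vector to two parts cel-1 culture. That estimate rests on sparse evidence, so please keep the pilot week, but spend it on density-matched mixtures of 100%, 85%, 75%, 67% and 50%. Drop the half-maximal requirement too, since you are seeking only increases. We will hold a spare week in case you need to test between adjacent mixtures, and put DMSO controls in every plate batch. We can confirm the screening dates once you have found the strongest mixture giving roughly 5–20% arrest.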